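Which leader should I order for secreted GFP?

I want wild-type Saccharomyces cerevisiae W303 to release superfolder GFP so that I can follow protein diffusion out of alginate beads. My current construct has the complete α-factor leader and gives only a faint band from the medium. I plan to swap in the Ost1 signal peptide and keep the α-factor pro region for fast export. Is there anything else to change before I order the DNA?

Drop the pro region, Kex2 site and spacer, and join Ost1 directly to GFP, preserving signal peptidase cleavage. The pro region mainly helps this GFP enter the endoplasmic reticulum after translation. Ost1 sends it in during translation, making that help unnecessary. Your hybrid does speed export, and works well in Pichia, but in wild-type S. cerevisiae it secretes less because the receptor Vps10 diverts more to the vacuole.

Results vary between labs and proteins, so check yield and product size with Ost1 alone, the hybrid and your current leader, especially if you change cargo.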